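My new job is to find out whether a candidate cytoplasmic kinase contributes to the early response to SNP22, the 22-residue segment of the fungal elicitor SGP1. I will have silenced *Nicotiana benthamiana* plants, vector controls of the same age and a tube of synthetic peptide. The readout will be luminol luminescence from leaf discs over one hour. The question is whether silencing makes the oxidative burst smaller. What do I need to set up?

Most people would simply add the free peptide to discs from both groups and compare the curves. Is there any reason for me to do more?

The peptide can mislead when the question is cell death. Free SNP22 leaves no obvious dead patch, although the same residues kill visibly as a His-tagged maltose-binding protein fusion. If I were scoring death, I would check the dose and then try that fusion at 1 µM beside the carrier alone. But my only readout is the burst, and free SNP22 triggers that by itself. Purifying a fusion would add work without helping to answer this question.

I will confirm the knockdown, cut discs from leaves of matching age and rest them overnight in water. Both groups will get the same peptide dilution on the same plate, with solvent-only wells for each. I will sum the luminescence over the hour, average the discs from each plant and treat plants as the replicates. I am going ahead with the synthetic peptide.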